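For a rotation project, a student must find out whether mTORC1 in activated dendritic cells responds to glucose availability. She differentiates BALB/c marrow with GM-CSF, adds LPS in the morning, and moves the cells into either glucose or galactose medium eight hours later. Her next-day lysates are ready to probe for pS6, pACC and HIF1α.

**1. How do her pS6 bands arise?**

Active mTORC1 drives S6 phosphorylation until energy shortage engages AMPK. Galactose supports enough respiration to prevent that shortage, so both lanes should look similar.

**2. Would a missing HIF1α band show that mTORC1 had stopped?**

No. HIF1α also needs glucose by another route, and vanishes in galactose while mTORC1 remains active.

**3. Which experiment answers her question?**

She should titrate glucose from 10 mM through 2 mM to zero, adding no alternative sugar. Weaker pS6 with stronger pACC, the AMPK marker, in viable cells would reveal the dependence.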